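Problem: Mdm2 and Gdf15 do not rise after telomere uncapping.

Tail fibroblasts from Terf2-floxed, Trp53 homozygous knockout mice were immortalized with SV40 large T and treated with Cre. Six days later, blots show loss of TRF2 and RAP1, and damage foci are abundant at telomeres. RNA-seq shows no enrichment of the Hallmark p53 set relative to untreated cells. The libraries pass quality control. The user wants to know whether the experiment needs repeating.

Most people would first put the flat response down to the cells having no working p53, and here that is correct.

That explanation becomes unsafe when large T is the only thing holding p53 back. Large T leaves the gene in place, so severe damage lasting several days can still induce p53 targets in mouse fibroblasts. In such a line, a flat result would call for a search for failed deletion or overgrowth by escaping cells.

These fibroblasts, however, came from mice lacking both copies of Trp53. There is no p53 protein for the damage to activate, however long it lasts. The blots and foci also show that the uncapping worked.

Check that the sample records match the stated genotype, keep the data, and continue with the ordinary differential expression analysis. Report the absent p53 signature as expected for the knockout. If Cdkn1a rises somewhat by itself, the reading stands, because other pathways also regulate that gene. Neither a repeat nor a longer Cre treatment is needed.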